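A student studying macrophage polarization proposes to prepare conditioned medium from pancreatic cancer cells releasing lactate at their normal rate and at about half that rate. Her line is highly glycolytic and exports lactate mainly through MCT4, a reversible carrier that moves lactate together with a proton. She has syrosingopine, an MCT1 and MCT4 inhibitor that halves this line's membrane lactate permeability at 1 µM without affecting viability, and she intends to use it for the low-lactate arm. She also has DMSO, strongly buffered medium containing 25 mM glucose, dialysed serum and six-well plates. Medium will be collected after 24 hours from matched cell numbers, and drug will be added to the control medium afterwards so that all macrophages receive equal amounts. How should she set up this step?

The proposal assumes that halving lactate permeability halves lactate release over a day. Only permeability has been measured. Sustained release equals net production, so the assumption holds only if slower transport forces the cells to make less lactate or lets them store the difference.

Suppose production continues unchanged. Export falls at first, lactate accumulates inside, and the steeper gradient drives more through the remaining carriers. Once the gradient has roughly doubled, the original flux returns. MCT4 is known to have low affinity for lactate, so there is probably room for this compensation, although results differ between labs and some lines keep releasing less lactate under partial inhibition.

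Storage cannot preserve the difference. A million cells contain about two microlitres of water, so an extra 10 mM inside holds back about 20 nanomoles, against the several micromoles or more that such cells typically release daily. The adjustment should take minutes to tens of minutes, a small part of the collection period.

Feedback on production is the strongest case for the original plan. Accumulating lactate and acid can hinder NAD regeneration and slow glycolysis, particularly under near-complete blockade. Here, however, half the permeability remains, glucose is abundant, and strong buffering favours continued export. Unchanged viability does not establish any slowing. Both media will therefore probably contain similar amounts of lactate, and a negative macrophage result would say little. Adding drug to the control corrects for carryover but cannot create the missing contrast. A higher dose might create it, though at the risk of stressing the cancer cells and blocking lactate uptake by the macrophages.

She should not adopt 1 µM as the low-lactate condition on the permeability figure. She should first run a six-well dose series from 1 µM upwards against matched DMSO, measuring lactate in the 24-hour medium relative to viable cell number. The production batch should use the dose that actually halves accumulated lactate without cell loss, probably well above 1 µM, with that dose added to the control afterwards as planned. If no tolerated dose achieves this, syrosingopine cannot supply the low-lactate arm.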